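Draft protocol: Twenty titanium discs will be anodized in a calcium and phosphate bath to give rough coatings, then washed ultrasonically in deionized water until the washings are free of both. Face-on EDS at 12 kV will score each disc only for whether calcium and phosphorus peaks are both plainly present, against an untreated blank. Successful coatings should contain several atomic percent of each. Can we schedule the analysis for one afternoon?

Comments: Dried electrolyte could mimic uptake, but your washing endpoint covers that.

Coatings like these can overstate Ca/P when viewed from above, possibly because relief suppresses the phosphorus signal. That may well happen here, but it misleads only when a decision rests on the ratio. You are scoring presence, and a shift of about 0.5 in Ca/P cannot erase either peak at these concentrations. No further preparation is needed, so an afternoon is reasonable.

1. Load the intact discs with the blank.
2. Collect a one-minute spectrum from each of three fields per disc.
3. Record whether both peaks stand clearly above background.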